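A student of ancient dental plaque would naturally assume that DNA matching a gum bacterium belongs to that bacterium. Yet an uncatalogued sister species also matches, and it is commoner among old samples. Because it lacks certain virulence genes, the changing mixture looks like one species acquiring them.

Replication origins are similarly misjudged when newly made DNA is measured at one nearby site. That site lies on the slope of a peak, and a deletion that draws it towards the summit makes the origin seem stronger. In both cases, a change in what is sampled passes for a change in the subject.

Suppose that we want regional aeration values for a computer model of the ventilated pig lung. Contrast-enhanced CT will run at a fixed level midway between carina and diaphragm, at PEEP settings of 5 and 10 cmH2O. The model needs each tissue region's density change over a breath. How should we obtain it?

The plane corresponds to the measuring site, and caudal movement during inspiration to the deletion. As with the plaque, successive samples have different members, but lung cannot be sorted into species, so we correct along a gradient.

In pigs, density here can increase towards the hila by about 3 HU/mm. Denser arrivals then conceal part of the inspiratory fall, and the model would receive too small a change.

Results vary between laboratories, so measure the gradient, g, from three adjacent slices acquired during ventilation, excluding large vessels and bronchi. Register expiratory to inspiratory volumes at each PEEP for the caudal displacement, d, finding g and d separately for each region because movement varies from ventral to dorsal. With an observed −70 HU, g = 3 and d = 4 mm, estimated tissue change is −70 − 12 = −82 HU. This correction is unvalidated, so compare it with tracked tissue in the volume scans.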